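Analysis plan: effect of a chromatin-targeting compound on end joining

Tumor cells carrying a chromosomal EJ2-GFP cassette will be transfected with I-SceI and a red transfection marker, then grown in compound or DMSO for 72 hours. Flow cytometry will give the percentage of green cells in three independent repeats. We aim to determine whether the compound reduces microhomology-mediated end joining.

We will first compare compound and DMSO in cells given no I-SceI, matching dose and duration. Some drugs raise GFP on their own, which can conceal inhibition despite repeats and transfection normalization. If background is unchanged, we will compare the I-SceI samples directly. If it rises appreciably relative to the I-SceI signal, we will report that comparison as confounded and remeasure with non-replicating reporter plasmids cut in vitro, normalized to intact plasmids under each treatment. Inhibition on plasmids will count as support for, but not proof of, inhibition at chromosomal breaks.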